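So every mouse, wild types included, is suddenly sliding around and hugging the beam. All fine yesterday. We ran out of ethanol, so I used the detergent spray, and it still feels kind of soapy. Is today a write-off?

For the beam data, yes. Detergent residue has almost certainly made the surface slippery. Stop for today, since more sliding can make the mice reluctant to cross, and exclude the whole session with the reason recorded.

To be ready for tomorrow:

- Rinse the beam and platforms with warm water until there's no foam or slick feel under a wet fingertip. Do the goal box too if you sprayed it.
- If the beam is wood, use repeated damp wipes, as soaking can warp it. Let it dry overnight.
- Wipe any soapy paws or bellies with damp gauze and dry them, so the mice don't groom it off.
- Borrow some 70% ethanol, and let it evaporate fully between animals.

Tomorrow, try two or three wild types first. If they cross normally, give everyone one unscored practice run and repeat the session at the usual time. If they still slide, wash again or use an identical spare beam. If they grip well but hesitate, give the whole cohort a day of easy refresher runs on a wider beam before testing.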